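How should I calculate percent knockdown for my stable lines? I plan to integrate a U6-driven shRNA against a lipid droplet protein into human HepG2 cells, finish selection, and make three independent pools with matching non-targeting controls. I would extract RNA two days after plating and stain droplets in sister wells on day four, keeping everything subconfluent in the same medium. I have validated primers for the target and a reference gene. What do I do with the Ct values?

A hasty answer would mark down your day-two knockdown to allow for the older culture, and so report a loss you have no reason to expect. Silencing from an integrated, Pol III-driven hairpin can fade within a run in a lipid-accumulating microbe such as Schizochytrium, where an early sample may flatter the late result. Your cells are human, however, and mammalian cells sustain knockdown from integrated shRNAs. With established pools under steady conditions, the standard calculation is appropriate.

1. Harvest the three shRNA pools and their controls together on day two, at similar density.

2. Extract the RNA, treat it with DNase, and reverse-transcribe equal amounts. Include reactions without reverse transcriptase to reveal genomic DNA carryover.

3. Run the target and reference assays in technical triplicate, with no-template wells. Average the technical replicates, and check that the reference Ct is similar in shRNA and control samples.

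4. For each pool, calculate ΔCt = Ct(target) − Ct(reference). This removes differences in the amount of cDNA loaded.

5. Subtract the mean control ΔCt from each shRNA pool's ΔCt to obtain ΔΔCt.

6. Provided both assays are close to 100% efficient, calculate the fraction of transcript remaining as 2^(−ΔΔCt). Percent knockdown is 100 × (1 − that fraction). For example, a ΔΔCt of 2 corresponds to one quarter remaining, or 75% knockdown.

7. Report the mean and spread across the three pools. The pools are your biological replicates, whereas repeated PCR wells only describe assay precision.

As with any knockdown, a western blot is useful if you also want to claim that the protein is depleted. For the mRNA, keep your day-two harvest, report the value without adjustment, and stain on day four as planned.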